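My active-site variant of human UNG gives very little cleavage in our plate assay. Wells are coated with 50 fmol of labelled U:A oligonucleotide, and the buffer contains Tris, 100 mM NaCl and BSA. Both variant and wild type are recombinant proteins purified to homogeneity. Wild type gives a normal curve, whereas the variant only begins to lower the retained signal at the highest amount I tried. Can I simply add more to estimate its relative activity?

Yes, extend the titration. Adding more becomes counterproductive with crude nuclear extract, whose other DNA-binding proteins can cover a small amount of immobilized substrate unless competitor DNA is present. Your enzymes are purified, so those proteins are absent and you need no competitor.

Fit the wild-type retained signal to y = A·exp(−Bx) + C, and calculate variant activity from x = −ln[(y − C)/A]/B. Use amounts that give clear cleavage short of the plateau, divide by the protein added and express the result as a fraction of the wild-type value.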